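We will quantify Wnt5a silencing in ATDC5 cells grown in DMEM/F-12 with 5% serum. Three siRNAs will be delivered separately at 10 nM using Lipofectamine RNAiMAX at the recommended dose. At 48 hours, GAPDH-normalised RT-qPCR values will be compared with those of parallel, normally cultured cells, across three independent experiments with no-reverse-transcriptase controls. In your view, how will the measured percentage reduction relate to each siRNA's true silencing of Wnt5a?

If I imagine these numbers turning out wrong despite clean no-reverse-transcriptase wells and consistent repeats, the step I return to is the comparator. The normally cultured cells receive neither lipid nor RNA, so any effect of transfection itself on Wnt5a relative to GAPDH gets counted as silencing. All three siRNAs would share that error, and their agreement would not reveal it.

How large would it have to be? The measured fraction remaining is the true fraction multiplied by that nonspecific effect. If transfection shifted Wnt5a by 20% either way, a true 80% knockdown would read as 76% to 84%, while a true 30% knockdown would read as 16% to 44%. Making an inert siRNA look convincingly effective would require transfection alone to cut Wnt5a by more than half.

I can think of routes to a shift, since Wnt5a responds to inflammatory signals and ATDC5 cells change with density and differentiation. But 10 nM is a modest dose, short duplexes generally provoke little innate response in such cells, and RNAiMAX at the recommended amount is usually well tolerated. Forty-eight hours in ordinary growth medium also gives little time for the cultures to diverge in differentiation. Unless the transfected wells look visibly sparser or unhealthy, I would expect a small shift. The same reasoning makes a large change in GAPDH unlikely.

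I therefore expect the measured reduction to approximate each siRNA's true silencing of Wnt5a mRNA across the culture, roughly within several percentage points for a strong knockdown, with no predictable direction of bias. The ranking should hold too, because a shared effect scales all three alike. I would add a non-targeting siRNA at 10 nM to document specificity and to interpret any weak reduction, but I would not expect it to change the main result.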